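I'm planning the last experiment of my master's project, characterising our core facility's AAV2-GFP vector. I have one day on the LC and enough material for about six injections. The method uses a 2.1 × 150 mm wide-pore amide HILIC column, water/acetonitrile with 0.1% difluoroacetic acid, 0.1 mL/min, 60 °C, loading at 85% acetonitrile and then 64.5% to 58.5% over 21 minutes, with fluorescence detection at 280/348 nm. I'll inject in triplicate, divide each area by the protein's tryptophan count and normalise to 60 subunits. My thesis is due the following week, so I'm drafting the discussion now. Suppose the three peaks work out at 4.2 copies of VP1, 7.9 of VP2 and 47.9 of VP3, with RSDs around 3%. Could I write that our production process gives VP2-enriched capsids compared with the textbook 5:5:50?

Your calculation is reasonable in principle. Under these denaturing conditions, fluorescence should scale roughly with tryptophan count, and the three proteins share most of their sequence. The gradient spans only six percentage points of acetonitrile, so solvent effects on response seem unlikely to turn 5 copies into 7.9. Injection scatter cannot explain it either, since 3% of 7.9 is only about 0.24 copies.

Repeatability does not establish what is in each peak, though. Could one minor protein be credited with the other's signal? VP1 contains all of VP2, so they may elute close together. Your values total 12.1 copies, and moving fewer than two from VP2 to VP1 would make them equal. An integration boundary between overlapping peaks could make the same mistake on every injection.

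That shows an error is possible, but gives neither its direction nor its cure. Those come from limited experimental evidence about AAV2 on this kind of column, and could not be worked out from your numbers. At 60 °C the pair overlap even though three peaks remain visible, and the apparent VP1:VP2 ratio can be roughly halved, reversing their order. Near 25 °C they separate almost to baseline.

Run your triplicate at 25 °C, allowing for later elution, and calculate copies as planned. Because columns differ, use one spare injection at 60 °C. If VP2 rises and VP1 falls while their sum barely changes, overlap is the likely cause. If the pair remain unresolved when cool, report them together.

Leave the enrichment sentence out for now. Even an excess that survived cooling would describe this preparation alone, since one lot compared with an approximate textbook ratio cannot establish an effect of your process.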